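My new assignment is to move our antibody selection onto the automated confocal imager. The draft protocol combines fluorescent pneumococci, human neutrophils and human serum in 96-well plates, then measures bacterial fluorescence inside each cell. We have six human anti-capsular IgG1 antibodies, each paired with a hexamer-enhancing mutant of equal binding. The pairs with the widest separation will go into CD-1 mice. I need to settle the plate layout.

The imager will show me that bacteria are inside cells, but the serum still determines how well they are opsonized. A wild type can look nearly dead with human complement yet promote uptake with mouse complement and protect mice. Picking the widest human gaps could select differences that shrink in the animals.

I will therefore give every pair two blocks, one with 2.5% CD-1 serum and one with 2.5% IgG/IgM-depleted human serum. Human neutrophils serve for both. Despite mouse complement's weak reputation, I need more only if my positive control hardly clears background.

Each block gets twofold dilutions from 8 µg/mL, antibody-free wells, an irrelevant IgG1, and every candidate in that same serum heated at 56°C for 30 minutes. Heating should eliminate complement-dependent uptake.

I will export raw intracellular fluorescence, since scaling to the wild type would conceal its change between sera. The advantage is wild-type concentration over mutant concentration at matched uptake, and the CD-1 block guides the animal shortlist. This reasoning rests on one antibody family, so our mice should also receive each parent at equal and tripled doses.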